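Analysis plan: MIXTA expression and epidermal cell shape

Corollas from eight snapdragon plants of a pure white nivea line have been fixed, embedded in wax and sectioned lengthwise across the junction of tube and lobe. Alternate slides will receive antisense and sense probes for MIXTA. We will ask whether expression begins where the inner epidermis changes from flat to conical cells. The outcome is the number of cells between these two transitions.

Slides will be dewaxed and hybridized routinely, then imaged after development. Prior photography in wax is useful when the reference is a magenta or yellow pattern, which can survive embedding but vanish during dewaxing and later steps. These flowers are white, and our reference, cell shape, remains visible alongside the signal.

We will mark both transitions separately on each final image, judge signal against the sense control and count the intervening cells. Offsets will be averaged within each plant and summarised across plants.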